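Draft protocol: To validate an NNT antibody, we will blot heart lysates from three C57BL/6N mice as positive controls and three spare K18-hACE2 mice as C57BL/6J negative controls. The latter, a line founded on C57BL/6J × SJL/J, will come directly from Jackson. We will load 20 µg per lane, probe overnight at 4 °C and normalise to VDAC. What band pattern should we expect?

Comments: The negative control is defined by its catalogue description, although its ancestry includes a strain that would be positive. Such descriptions say where most of a genome came from. An individual locus may still come from elsewhere.

C57BL/6J lacks full-length NNT because of a deletion, but SJL/J, like C57BL/6N, has the intact gene. A carrier among your negatives would give a real band, and you might discard a good antibody as nonspecific.

Expect a band in the C57BL/6N lanes. For the other three, either result is plausible. Jackson-derived K18-hACE2 mice do not reliably have the deletion, probably owing to the original cross. An entire cohort can carry intact Nnt, so even three matching bands would not condemn the antibody. Substituting mice backcrossed in-house would not guarantee blank lanes either. Amend the protocol as follows.

1. Before making lysates, genotype each mouse with a PCR that distinguishes intact and deleted Nnt.
2. Use only deletion homozygotes as negatives. If there are none, obtain verified ones.
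3. Keep lysates separate, and label each lane by animal and genotype.
4. Judge the antibody against those genotypes. It should show full-length NNT in carriers, including heterozygotes, and none in deletion homozygotes.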